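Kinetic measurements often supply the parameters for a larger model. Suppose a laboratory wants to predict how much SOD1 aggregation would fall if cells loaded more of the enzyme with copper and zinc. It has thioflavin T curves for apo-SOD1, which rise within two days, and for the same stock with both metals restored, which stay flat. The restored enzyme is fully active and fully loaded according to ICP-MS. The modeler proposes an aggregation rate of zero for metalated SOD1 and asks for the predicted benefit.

Before assigning that rate, compare the restored enzyme with SOD1 that still carries the metals it acquired in cells, checking both free thiols and aggregation. Added copper can catalyze permanent cysteine oxidation, which ICP-MS and activity assays miss. Reconstituted protein can then fail to aggregate where cell-metalated protein does. A zero taken from it could inflate every benefit the model predicts.

Begin by measuring metal occupancy in the as-isolated reference, whose copper sites may be partly empty. Then label the as-isolated, apo and restored preparations for three hours at 37 °C, using 0.5 mg/ml protein, 3 mM freshly dissolved 5 kDa maleimide-PEG and 1% SDS at pH 7. On SDS-PAGE, each attached PEG raises the band. Buried cysteines may not react fully, so the reference defines the expected pattern.

Where thiols are missing, examine the intact mass for added oxygen at +32 or +48 Da. Test also whether labeling recovers after reduction and removal of the reductant.

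Next, challenge the restored enzyme under conditions that aggregate the reference. Use pH 7 with 0.1 M TCEP, or pH 3 with 1 M guanidine, shaking with a Teflon bead at 37 °C. Expect lags of roughly 10 to 35 hours. Include restored enzyme whose metals have been removed again.

If the thiols survive and removing the metals brings aggregation back, the inhibition can enter the model as an effect of binding under the conditions tested. If either check fails, derive the parameters from as-isolated and apo-protein at their measured occupancies, and treat full loading as an extrapolation.

Some benefit is likely to remain, because as-isolated SOD1 with an intact disulfide generally resists aggregation at neutral pH. Nor is oxidation a proven cause of the block: extra copper accompanies it, and some variants without free cysteines still aggregate. Until the controls are complete, however, the flat curve shows only that one preparation gained no fluorescence during the run.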